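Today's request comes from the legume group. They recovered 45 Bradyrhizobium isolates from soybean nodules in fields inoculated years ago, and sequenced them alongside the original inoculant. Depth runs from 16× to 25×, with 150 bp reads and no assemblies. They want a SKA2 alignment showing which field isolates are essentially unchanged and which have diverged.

What would make an isolate look unchanged when it isn't? Missing sites would. With k=31, only four fifths of the read depth becomes k-mer coverage, and the Q20 filter trims that again. The default count floor of 5 then cuts into real sequence. Because a filtered alignment needs each site in most samples, I could be left with well under half of the variation.

So choosing the floor comes before everything else.

1. I'll get count histograms with `ska cov` at k=31, paying particular attention to the 16× libraries.
2. I'll check each fit and use the trough after the error peak to choose a value, likely near 3.
3. I'll run `ska build` on the reads with that `--min-count`, then see whether `ska nk` gives roughly one split k-mer per genome position.
4. I'll examine distances and missing sites per pair at nearby values, and map the reads for any isolate whose status flips.

My report will state depth and threshold. Recall should be near 90%, although that expectation is simulation-based, and repeats and tightly spaced variants will remain blind spots.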